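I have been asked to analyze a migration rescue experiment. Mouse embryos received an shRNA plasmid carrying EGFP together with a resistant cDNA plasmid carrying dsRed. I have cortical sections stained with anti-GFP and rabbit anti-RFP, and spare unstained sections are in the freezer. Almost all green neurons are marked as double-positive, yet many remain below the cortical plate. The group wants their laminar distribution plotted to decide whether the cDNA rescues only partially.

The conclusion depends on red identifying neurons that express the rescue plasmid. Some rabbit anti-RFP antibodies also label EGFP. If ours does, knockdown-only neurons have entered my rescue group, and a complete rescue could look partial. I would expect high overlap from joint delivery, but I would expect it from this artifact too. Finding red-only neurons would not distinguish the two.

Before plotting anything, I need to know whether an EGFP-only neuron turns red in our hands.

First, I will obtain EGFP-only and dsRed-only tissue and match the experiment's fixation, complete antibody mixture and imaging.

Second, I will measure red in the EGFP-only neurons, from dimmest to brightest. If there is signal, I will repeat without the anti-RFP primary. Its loss would implicate that primary, while persistence would point toward secondary binding, bleed-through or autofluorescence.

Third, if the primary is responsible, I will replace it and rerun both controls. I could instead image native dsRed in the spare sections without anti-RFP, although I might miss weak expressers. Comparing native and antibody signals within a cell requires a far-red secondary, because a red one overlaps dsRed emission.

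Fourth, I will set thresholds from the controls, confirm that EGFP-only neurons are red-negative and dsRed-only neurons remain detectable, and reclassify the cells.

I can gauge the damage with p = (f − c)/(1 − c), where f is the observed red fraction of green cells, c is that fraction in EGFP-only tissue, and p is true co-expression. This assumes similar EGFP levels and complete dsRed detection. With c near one it is unstable, and restaining is necessary. It also cannot tell me which individual neurons to reassign.

Our antibody may be fine, since the concern rests on a qualitative observation of one antibody in culture. Once the controls settle that, I will plot the positions of verified double-positive neurons and assess rescue.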